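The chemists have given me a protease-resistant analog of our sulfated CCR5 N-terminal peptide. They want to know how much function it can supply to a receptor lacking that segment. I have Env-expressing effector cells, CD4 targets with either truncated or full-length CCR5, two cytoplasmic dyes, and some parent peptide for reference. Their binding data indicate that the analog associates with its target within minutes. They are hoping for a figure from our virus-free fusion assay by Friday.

Fast binding tempts me to add the analog at the last minute, but binding is only the first event. The slow one appears to be engagement of truncated CCR5, which takes hours and proceeds only with peptide bound. If I mix everything at 37°C, Env will probably inactivate partway through. If I cool the cells and add peptide late, assembly will barely have started by warming. Either way, a useful analog could look severalfold weaker than it is. It has to be there for the whole cool incubation.

My first job is to find the highest temperature at which no fusion occurs, separately for full-length receptor and for truncated receptor with each peptide. I expect roughly 18°C and 27°C, respectively. I will need two incubators, since the truncated receptor engages poorly at 18°C. I will also stain for surface CCR5 using an epitope both forms retain, because even a twofold density difference can alter assembly considerably.

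On assay day, I will combine effectors, targets and 200 μM peptide together, leaving peptide out of the background and full-length wells. Each plate spends two hours at its own arrest temperature. Just before warming, a few wells get saturating gp41 fusion inhibitor, and these should show essentially no dye mixing if the arrest held. Then everything goes to 37°C for two hours, unwashed, before imaging.

I will score F as fused cells divided by the sum of fused cells and unfused targets contacting an effector. Percent rescue is 100 × [F(truncated with peptide) − F(truncated alone)] / F(full-length).

Support for this timing is limited, and the analog may behave differently. I will check with wells kept at 37°C and wells dosed for only the final half hour of the hold, then lengthen the hold until rescue levels off. My report will describe capacity under favorable conditions, which may exceed performance at body temperature.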